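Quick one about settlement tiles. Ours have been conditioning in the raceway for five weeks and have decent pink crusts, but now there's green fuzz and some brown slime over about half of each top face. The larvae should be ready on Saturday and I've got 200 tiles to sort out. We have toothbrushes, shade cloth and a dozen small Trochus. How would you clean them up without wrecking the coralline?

Gentle brushing followed by shade should do it. That sounds like ordinary young turf and diatoms, and coralline tolerates a soft toothbrush well.

1. Brush the tiles today in a tub of seawater at raceway temperature, including edges and grooves. Rinse in a second tub, keeping them wet throughout. At a minute each, two people will need about two hours.
2. Siphon and wipe the raceway before they go back, then increase the flow.
3. Cut the light by about 50 to 70% with the cloth, which slows the fuzz more than the crusts.
4. Pen the Trochus with the worst tiles, since a dozen can't cover 200.
5. On Friday, brush lightly again and rinse in filtered seawater. Remove the snails before adding larvae, as they can scrape off settlers.

Avoid fresh water, bleach and wire brushes. If the slime peels off in sheets and returns overnight, it is probably cyanobacteria, so move those tiles elsewhere. Set aside any with stubborn turf or whitening crusts too, and if that leaves you short, put chips of healthy coralline on the cleanest spare tiles.

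Check the undersides before you start. Larvae often prefer them, so tiles that are clean and pink underneath need only a quick brush on top and a spacer to let larvae in.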